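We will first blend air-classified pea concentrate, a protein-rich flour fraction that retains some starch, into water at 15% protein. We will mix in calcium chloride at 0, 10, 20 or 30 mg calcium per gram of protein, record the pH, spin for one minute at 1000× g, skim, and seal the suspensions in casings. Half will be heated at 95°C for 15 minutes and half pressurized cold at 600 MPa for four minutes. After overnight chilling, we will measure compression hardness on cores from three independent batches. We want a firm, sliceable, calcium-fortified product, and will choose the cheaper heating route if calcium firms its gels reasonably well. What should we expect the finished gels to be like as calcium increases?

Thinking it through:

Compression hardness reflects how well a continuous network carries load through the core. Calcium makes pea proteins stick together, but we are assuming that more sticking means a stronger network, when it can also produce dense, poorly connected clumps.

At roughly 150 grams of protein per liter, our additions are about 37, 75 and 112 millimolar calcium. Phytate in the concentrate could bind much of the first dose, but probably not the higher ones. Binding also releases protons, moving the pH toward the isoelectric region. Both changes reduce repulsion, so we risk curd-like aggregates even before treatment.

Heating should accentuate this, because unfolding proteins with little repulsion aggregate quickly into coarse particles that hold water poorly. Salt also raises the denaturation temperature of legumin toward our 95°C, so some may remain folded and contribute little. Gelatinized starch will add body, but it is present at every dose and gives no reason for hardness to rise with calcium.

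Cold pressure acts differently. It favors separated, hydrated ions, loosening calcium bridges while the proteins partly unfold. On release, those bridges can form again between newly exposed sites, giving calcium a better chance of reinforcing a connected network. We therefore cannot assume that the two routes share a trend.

Load also has to pass around any holes in the core, so we should ask what happens to the air from blending. We add calcium before spinning, and those early aggregates could set the suspension enough to trap bubbles. Sharing the spin would not make the routes equal, because heat grows and merges bubbles while pressure shrinks them.

That gives us only a suspicion, and the rest comes from what has been observed experimentally in pulse concentrates. A minute at 1000× g does not reliably clear them once calcium is present. Their heated gels tend to develop voids and lose hardness without weeping or losing much small-strain stiffness. The evidence that voids cause this is thin, so coarse aggregation may share the blame.

Our forecast, held with moderate confidence, is that calcium will make heated gels softer and more holey, while pressurized gels become firmer and remain smoother. We should plan provisionally on pressure, but examine cut sections and measure storage modulus alongside hardness. Growing holes with a steady modulus would point to trapped air, which earlier degassing might remedy.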